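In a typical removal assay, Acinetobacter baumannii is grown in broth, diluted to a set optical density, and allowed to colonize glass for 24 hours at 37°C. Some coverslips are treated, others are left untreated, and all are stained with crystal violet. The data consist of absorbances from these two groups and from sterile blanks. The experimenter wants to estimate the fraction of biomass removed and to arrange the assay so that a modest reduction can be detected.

Write the untreated reading as U = b + kM, where b is background, M is biomass and k converts biomass to absorbance within the linear range. Removing a fraction f gives T = b + kM(1 − f). Hence f = (U − T) / (U − b).

If U and T each have independent error s, the uncertainty in a small f is roughly 1.4s / (kM). At fixed s, doubling the biomass therefore halves the uncertainty.

Now M depends on both the number of cells inoculated and their physiological state. Matching OD controls approximately the first, while the second carries over from the starter. For this species, static growth leads to a much larger M than shaken growth. Quorum sensing is the likely, but unproven, cause. It follows that the starter should be grown without shaking, which leads to this procedure.

1. Seed a fresh colony into broth containing 1% tryptone, 0.5% yeast extract and 0.5% NaCl. Keep it motionless at 37°C for about 24 hours, using a constant, reported vessel, volume and age.
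2. Mix at harvest and measure OD600. For a final volume V, promptly make up 0.05V / OD600 of starter with fresh broth. Insert no shaken subculture, since it could change the state again.
3. Incubate 18 mm coverslips vertically in a 12-well plate, at 3 mL per well, for 24 hours at 37°C.
4. Apply the treatment, dry, and stain with 0.04% crystal violet for 20 minutes. Wash, extract with 33% acetic acid and read at 600 nm.

The formula for f assumes that both groups began with the same M, so they must share a starter condition.

The derivation supplies neither the gain nor a guarantee that s stays fixed. Measure both for each strain with at least three independent cultures per condition, matched for age and diluted OD. The gain is (static U − b) / (shaken U − b). The argument does not establish viability, or a benefit for other species, surfaces or older biofilms.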